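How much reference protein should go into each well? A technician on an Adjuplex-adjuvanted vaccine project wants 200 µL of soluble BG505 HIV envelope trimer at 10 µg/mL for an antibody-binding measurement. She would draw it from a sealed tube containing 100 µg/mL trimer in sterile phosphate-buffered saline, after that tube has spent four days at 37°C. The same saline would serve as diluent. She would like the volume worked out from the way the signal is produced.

Within the linear range, response equals k × C × f, where k is the assay's sensitivity, C is protein concentration and f is the fraction of binding retained.

When BG505 sits in 20% Adjuplex at 37°C, f for the apex and receptor site falls to undetectable levels within three days. That loss requires the adjuvant. Her tube contains only protein and saline, where BG505 keeps nearly all its binding for a week at this temperature.

Thus f is approximately 1, and ordinary dilution applies: volume = 200 × 10 / 100 = 20 µL. She should add 180 µL of saline and measure.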